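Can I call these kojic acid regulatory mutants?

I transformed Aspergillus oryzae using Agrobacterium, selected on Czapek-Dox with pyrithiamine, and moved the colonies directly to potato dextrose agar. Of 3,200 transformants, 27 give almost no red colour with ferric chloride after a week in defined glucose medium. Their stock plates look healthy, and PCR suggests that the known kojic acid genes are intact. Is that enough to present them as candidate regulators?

Not until you have tested for auxotrophy. Czapek-Dox selection can recover mutants unable to grow on it alone, perhaps because leftover hyphae and bacteria feed them, though that mechanism is unproven. Your screen then collects nearly all of them, since little mycelium means little product.

Single-spore each hit on rich agar and check that no bacteria remain. Compare equal numbers of washed spores with the parent on rich, selection and screening media, without drugs and well apart. Supplement the failures with amino acids, vitamins or nucleobases, remeasuring biomass and kojic acid. Prioritize strains that grow normally unsupplemented yet still produce little.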